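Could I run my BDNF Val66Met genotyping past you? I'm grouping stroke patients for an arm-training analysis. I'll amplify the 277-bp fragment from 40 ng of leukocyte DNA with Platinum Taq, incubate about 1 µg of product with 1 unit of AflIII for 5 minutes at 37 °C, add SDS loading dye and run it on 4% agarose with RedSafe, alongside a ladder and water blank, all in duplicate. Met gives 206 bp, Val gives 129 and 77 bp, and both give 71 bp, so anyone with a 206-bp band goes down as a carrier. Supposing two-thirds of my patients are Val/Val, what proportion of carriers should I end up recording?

AflIII cuts both alleles to release 71 bp, then cuts Val's remaining 206 bp into 129 and 77. So a half-digested Val product looks like Met. One unit digests 1 µg of reference DNA in an hour, but you're allowing five minutes, with far more sites per microgram. Could duplicates catch miscalls? They would catch occasional variation, but both will be underdigested here, leaving plenty of 277 bp and some 206 bp even in Val/Val samples.

You'd therefore record nearly everyone with visible digestion as a carrier, instead of one-third. Try 10 units with 200 ng for an hour or two, and require a known Val/Val control to lose its 206-bp band completely.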